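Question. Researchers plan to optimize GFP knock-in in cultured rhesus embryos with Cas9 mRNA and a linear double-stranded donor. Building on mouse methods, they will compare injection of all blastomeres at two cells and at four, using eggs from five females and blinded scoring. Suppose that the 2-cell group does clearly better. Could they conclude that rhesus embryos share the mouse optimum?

Model answer. The range of options was chosen from another species' behaviour, and the winner lies at its edge. Optima can shift between organisms, so a search that starts at the borrowed value may seem to confirm it while missing the true peak.

The mouse advantage is an advantage over zygotes, which this design omits. Cynomolgus embryos also do better at two cells than at four, despite the latter being closer to genome activation, yet their zygotes do far better than either. The reason is unknown and the evidence covers just one locus, so the same order in rhesus is only a suspicion. If it holds, the researchers would be standardizing on an inferior stage.

They should add a concurrent zygote group, injected with 1–3 pl when two pronuclei are seen, and treat that stage as the default unless a later one surpasses it. For additional yield, they should try transient POLQ knockdown in those zygotes, using CasRx mRNA at 100 ng/µl and three or four rhesus-matched guides at 50 ng/µl each. A real benefit should appear as more positive blastocysts per injected embryo than in siblings given control guides.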